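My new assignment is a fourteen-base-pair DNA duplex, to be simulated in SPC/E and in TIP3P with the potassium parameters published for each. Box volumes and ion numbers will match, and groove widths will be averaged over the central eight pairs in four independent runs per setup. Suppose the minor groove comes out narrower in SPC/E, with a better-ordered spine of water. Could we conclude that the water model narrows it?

Frayed ends are the obvious objection, but our measurement leaves out three pairs at each end.

What bothers me more is that choosing one component also selects another. With two things replaced at once, either could produce the outcome, and a correlation with one doesn't clear the other. A change in shape might even create the feature that seems to explain it.

In our case potassium is replaced along with water. If differently bound ions narrowed the groove, and the narrower groove then ordered its water, we'd see exactly the supposed result and tell the story backwards. In A-RNA, the K⁺ paired with SPC/E makes more contacts with the major groove and phosphates, and appears to account for most of the higher inclination in that water. DNA has different grooves, so I can carry over the suspicion, but not a direction or size.

We could conclude only that the two setups differ. Equal ion numbers don't guarantee equal numbers on the helix, so before crediting water I'll run each water with the other's ion set, as diagnostic controls in matching boxes. For all four combinations I'll plot cation distance to the nearest DNA atom, take shell cutoffs from the minima, and count bound ions. If width and binding follow the ion set, that implicates the ions. If narrowing persists in SPC/E with either set, beyond replicate spread, I can assign that part to water.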